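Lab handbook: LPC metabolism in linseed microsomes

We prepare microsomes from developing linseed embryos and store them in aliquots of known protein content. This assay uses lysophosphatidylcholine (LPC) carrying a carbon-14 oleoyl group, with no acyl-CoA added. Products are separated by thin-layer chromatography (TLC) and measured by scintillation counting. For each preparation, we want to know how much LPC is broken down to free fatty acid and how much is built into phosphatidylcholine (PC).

1. **Measure the membranes' own LPC first.** Separate a lipid extract by TLC and quantify the LPC band as methyl esters by gas chromatography with an internal standard. Multiply nmol/mg by mg of protein per tube to obtain E. Safflower microsomes hold about 14 nmol/mg, but linseed needs its own value.

2. **Add an amount of labelled LPC, A, at or just below E.** This choice matters most. A generous excess can make free fatty acid the main product and hide transacylation, in which two LPC molecules yield one PC. For more counts, raise the specific activity.

3. **Run a time course over about 15 minutes at 30 °C.** Also test 0.5, 1, 2 and 5 times E. Evidence for the dose effect is thin, and its threshold and cause are unknown.

4. **Extract the lipids and develop the plate twice.** Run it halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, and run it fully in heptane/diethyl ether/acetic acid (70:30:1). This resolves diacylglycerol (DAG) as well as the polar lipids.

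5. **Count DAG with PC.** Oilseed membranes can quickly turn new PC into DAG, probably by headgroup exchange. With T as PC plus DAG counts and H as fatty acid counts, the transacylated share is T/(T + H).

6. **Correct amounts for dilution.** Calculate S = stock specific activity × A/(A + E). PC formed is approximately T/(2S) nmol, assuming both LPC pools mix and react alike. Using the stock value would roughly halve the answer.

7. **Check the route.** Digest the PC with phospholipase A2. Similar labelling at both positions supports transacylation, whereas about 90% at sn-1 indicates residual acyl-CoA. Choline-labelled LPC should give labelled PC and glycerophosphocholine. Labelled phosphocholine would suggest that phospholipase C is making DAG.

Report the result as partitioning in vitro. It establishes neither maximal rates nor flux in living embryos.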